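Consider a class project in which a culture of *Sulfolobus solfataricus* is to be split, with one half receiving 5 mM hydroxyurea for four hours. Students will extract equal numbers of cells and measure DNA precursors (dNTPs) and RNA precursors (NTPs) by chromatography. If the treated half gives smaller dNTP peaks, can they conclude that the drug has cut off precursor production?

Smaller peaks cannot establish that. In this organism, hydroxyurea reduces viability and both nucleotide classes, yet dATP, dGTP and dTTP roughly double or triple against NTPs. Laboratories disagree about responses to slowed replication, and the dNTPs that rise vary, so verify the pattern locally.

Count the cells that exclude a membrane-damage stain, and calculate NTPs per intact cell. Do this before interpreting any low ratio, which extra NTPs alone can produce. Where NTPs match the control, divide each dNTP by their sum. Where they differ, compare dNTPs per intact cell.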